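What else do you transfer when you pipette a sample? In sequencing library preparation, a finished ligation holds DNA whose hairpin ends need opening. Add the cutting enzymes directly and most stay shut. Purify the DNA first and most open, probably because some unknown inhibitor has gone.

In protein-binding screens, the stowaway has a name. Hydroxylamine, added to neutralise surplus reagent, rides along with the test compounds and can make certain proteins vanish from the mass spectrum, perhaps by destabilising them. Both procedures suffer from what an earlier stage hands on.

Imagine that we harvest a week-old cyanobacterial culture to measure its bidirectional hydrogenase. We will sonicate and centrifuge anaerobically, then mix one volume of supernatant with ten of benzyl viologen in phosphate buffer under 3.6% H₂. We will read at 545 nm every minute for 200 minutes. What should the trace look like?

Our pipette also delivers an unsorted mixture, and any part of it might restrain the reaction. In place of ligation leftovers or hydroxylamine, we probably have small cellular inhibitors or lingering oxygen. Expect a modest climb that may halt around thirty minutes, tempting us to think the culture has little activity.

Excluding air, then, may not be enough. Put the supernatant through an anoxic desalting column. Next comes something neither comparison predicts: add fresh reduced glutathione to 2.5 mM, with protein at 0.5 mg/mL. Now expect a maximal slope about twice as steep, and a trace still rising after two hours.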